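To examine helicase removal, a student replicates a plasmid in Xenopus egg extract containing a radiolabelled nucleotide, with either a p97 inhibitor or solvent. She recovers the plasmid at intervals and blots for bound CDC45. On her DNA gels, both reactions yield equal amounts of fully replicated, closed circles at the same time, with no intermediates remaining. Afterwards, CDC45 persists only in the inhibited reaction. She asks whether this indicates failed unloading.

Reading retained CDC45 as failed unloading goes wrong when forks stall unnoticed, as in asynchronous human cells after hours of p97 inhibition. Those cultures need EdU labelling before treatment to track progress, because

bound CDC45 = CDC45 at unfinished forks + CDC45 on terminated replisomes.

Here the gels show completed replication in both reactions, making the first term effectively zero. The ordinary comparison therefore holds. She should normalise CDC45 to recovered plasmid, subtract the solvent value at each time after completion, and interpret the excess as failed unloading.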